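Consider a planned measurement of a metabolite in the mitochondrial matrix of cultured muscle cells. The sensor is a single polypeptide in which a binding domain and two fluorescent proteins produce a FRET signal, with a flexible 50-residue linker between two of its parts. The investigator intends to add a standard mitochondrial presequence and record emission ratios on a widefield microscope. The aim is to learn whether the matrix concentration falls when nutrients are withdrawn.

The long flexible linker deserves attention, because this protein must now enter an organelle. The NADP(H) sensor NTRC–roGFP2 shows why. With a 45-residue linker, it works in vitro and expresses in the cytosol, but fails to accumulate in human mitochondria or plant chloroplasts when given a targeting peptide. In human cells it fluoresces in the cytosol instead. A 30-residue version reaches both organelles. Failed import is the likely explanation, although the linkers differ in sequence as well as length, so length may not be the cause.

For a FRET sensor, that behavior is a reason to check. Simply adding a presequence and recording ratios could yield convincing traces from the wrong compartment. Proceed as follows.

1. Build two or three versions, for example with linkers of 50, 30 and 20 residues. Keep the linker composition similar, and use the same vector and presequence throughout.

2. Image each version against a spectrally separate mitochondrial marker. Look for fluorescence that follows the network, with little in the surrounding cytosol. Use protease protection if proof of entry is required.

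3. If targeting fails, try a shorter linker before altering its composition or replacing the presequence.

4. Test the purified candidates with the metabolite. Shortening leaves the NADPH response of NTRC–roGFP2 essentially unchanged in vitro, but FRET depends on distance and orientation, so this sensor's response needs its own measurement.

5. Prepare a nonbinding control with the chosen linker and presequence, to reveal ratio changes unrelated to the metabolite.

6. Calibrate the ratio inside the mitochondria, and record fed cells over the same period as the deprived cells to account for drift.

The version to take into the nutrient experiment is the one that both localizes to mitochondria and retains a useful response.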